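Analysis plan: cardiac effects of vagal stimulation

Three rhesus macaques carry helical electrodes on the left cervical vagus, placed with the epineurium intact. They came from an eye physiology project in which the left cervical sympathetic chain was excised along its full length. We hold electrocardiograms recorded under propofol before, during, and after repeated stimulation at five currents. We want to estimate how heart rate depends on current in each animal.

Cardiac responses to a rhesus neck cuff can mislead when the sympathetic trunk adjoins or merges with the vagus and is enclosed too. These animals have no trunk on the implanted side, so the standard analysis applies, without reclassifying implants for trunk capture.

For every train, we will compute 100 × (stimulated heart rate − preceding baseline) / preceding baseline. We will average repeats at each current and plot each animal separately, retaining both increases and decreases. Results will be reported as effects of stimulating the left vagus, including whatever fibers it carries.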